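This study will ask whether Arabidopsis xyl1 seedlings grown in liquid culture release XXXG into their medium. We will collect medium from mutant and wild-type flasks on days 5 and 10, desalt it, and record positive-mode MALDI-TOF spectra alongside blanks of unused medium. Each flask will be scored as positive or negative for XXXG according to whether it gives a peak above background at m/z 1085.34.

We will assign this peak to the sodium adduct of unmodified XXXG, calculated at 1085.338. Extra identification is needed when a result rests on m/z 1101, where the potassium adduct overlaps the sodium adduct of oxidized XXXG, a sugar present in extracts of germinating xyl1 seeds. Our score rests on 1085.34, which is too light to include an added oxygen. Negative-mode LC-MS/MS is therefore unnecessary for this question. We will score the MALDI spectra directly and report the number of positive flasks for each genotype and day.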